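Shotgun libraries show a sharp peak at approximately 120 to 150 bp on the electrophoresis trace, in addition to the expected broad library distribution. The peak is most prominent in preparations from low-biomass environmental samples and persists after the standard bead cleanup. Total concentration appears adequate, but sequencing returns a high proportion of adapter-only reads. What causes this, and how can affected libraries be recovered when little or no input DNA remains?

The peak is almost certainly adapter dimer, formed when adapters ligate to each other because too little insert DNA is available. Dimers amplify and cluster efficiently, and they count towards total concentration, so the usable yield is lower than it appears. A single cleanup often leaves some behind, especially at a high bead ratio.

Most affected libraries can be recovered without any original DNA:

1. Reserve half of each library, and estimate its concentration between about 200 and 1,000 bp from the trace. Libraries with a visible broad distribution are good candidates.
2. Bring the working portion to 50 µL and add 40 µL of well-mixed SPRI beads (0.8×). Wash twice with fresh 80% ethanol, avoid overdrying, and elute in 15 to 20 µL.
3. Rerun the trace and repeat the cleanup if necessary, expecting some library loss each time. Use 0.9× if inserts are short, or 0.7× for stubborn dimer with long inserts.
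4. If the dimer persists or lies close to the library, select about 200 to 700 bp by gel or Pippin. Separation is sharper but recovery is often lower. Pooling similarly affected indexed libraries first reduces handling losses.
5. If too little remains, amplify for four to six cycles with P5 and P7 primers and clean again. Remove the dimer first, because PCR favours it.
6. Quantify by qPCR and check the final trace, aiming for under about 0.5% dimer by molarity on patterned flow cells. A small test run will confirm the rescue.

If cleanup would sacrifice too much, sequence deeper and discard dimer reads during trimming, provided duplication is still low. Neither extra PCR nor extra sequencing restores missing complexity, and a library containing only dimer needs new material.

For future low-input preparations, dilute the adapter as the kit directs, often 10- to 25-fold, add it separately from the ligation mix, and clean twice before PCR. Sequence an extraction blank too, since reagent contaminants matter at this biomass.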